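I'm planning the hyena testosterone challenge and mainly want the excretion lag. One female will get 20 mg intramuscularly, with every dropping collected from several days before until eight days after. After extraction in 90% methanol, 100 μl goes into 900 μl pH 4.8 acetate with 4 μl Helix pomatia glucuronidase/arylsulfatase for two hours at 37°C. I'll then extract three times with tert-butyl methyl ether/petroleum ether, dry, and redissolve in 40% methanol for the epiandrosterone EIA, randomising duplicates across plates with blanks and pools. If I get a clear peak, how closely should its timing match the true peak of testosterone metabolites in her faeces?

We can trace the dose from muscle to blood, through the liver into bile, and along the gut. Absorption and transit both contribute to the true faecal lag, while urinary loss mainly reduces the amount arriving.

Methanol then recovers free and conjugated metabolites. Our tenfold dilution leaves about 9% methanol, which the enzymes should tolerate. Resistant sulfates will stay in the water during ether extraction, and we may lose a little more on redissolving. Could that move the peak? Recovery would have to change enough between droppings to reverse their ranking. With one animal and identical processing, that is plausible only for nearly tied samples.

Next, snail preparations have side activities that can convert steroids, and they also release conjugates unrelated to the injection. But enzyme background adds a roughly constant amount, and proportional conversion changes peak height. To create a peak on another day, we would need a separate pulse of precursor rivalling the metabolites from 20 mg of testosterone. Injection stress could supply cortisol metabolites, but these generally retain their 11-oxygen, should bind poorly, and travel through the gut on a similar schedule anyway.

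We should therefore expect a clear measured peak to identify the true peak dropping, or its neighbour if the top is broad. Defecation frequency sets the resolution, so report the time from injection to that dropping alongside the times of those before and after it. This is the lag after intramuscular dosing, including absorption from the injection site.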